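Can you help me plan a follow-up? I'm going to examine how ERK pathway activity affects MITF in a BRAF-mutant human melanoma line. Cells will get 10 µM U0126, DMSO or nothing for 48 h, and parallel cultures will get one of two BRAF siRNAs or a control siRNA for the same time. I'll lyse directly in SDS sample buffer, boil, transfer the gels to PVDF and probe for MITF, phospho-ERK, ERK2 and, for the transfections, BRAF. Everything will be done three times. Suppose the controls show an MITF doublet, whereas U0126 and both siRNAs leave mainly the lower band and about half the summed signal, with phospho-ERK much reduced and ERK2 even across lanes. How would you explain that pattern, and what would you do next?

I see two changes to explain, mobility and amount, so I first wonder whether handling could produce either. MITF could be degraded or dephosphorylated in a slow extraction, but SDS and boiling rapidly inactivate those enzymes and dissolve nuclear protein, leaving no pellet to discard. Losing half selectively after three different treatments seems very unlikely. PVDF transfer should treat such similar bands alike, and even ERK2 argues against unequal loading.

I also ask what else the treatments do. U0126 has off-target effects, DMSO can influence differentiation, and transfection stresses cells. However, the vehicle and control siRNA retain the doublet, and two BRAF siRNAs reproduce the drug's effect. Those unrelated side effects would hardly converge on one pattern.

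My reading is that BRAF–MEK–ERK signalling maintains both MITF phosphorylation and its abundance in this line. The upper band is probably the ERK-phosphorylated form, classically involving Ser73. Merely collapsing it would conserve the summed signal, so the halving suggests less protein. Since that phosphorylation is usually linked to faster turnover, I favour reduced synthesis, possibly arising indirectly over 48 hours.

Next I would confirm the band assignment with lambda phosphatase, with and without phosphatase inhibitors, in an SDS-free or suitably diluted lysate. I would then follow MITF protein, MITF-M mRNA and nascent transcript from 30 minutes to 48 hours of U0126. I expect an early band shift and a later decline. Falling transcripts would direct me to the promoter, while unchanged transcripts would prompt a cycloheximide chase and a translation measurement.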